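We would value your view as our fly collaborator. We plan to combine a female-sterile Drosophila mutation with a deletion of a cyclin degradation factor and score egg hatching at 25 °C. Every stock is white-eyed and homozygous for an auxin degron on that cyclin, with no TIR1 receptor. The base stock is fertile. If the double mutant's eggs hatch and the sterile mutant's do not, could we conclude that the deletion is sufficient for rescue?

You would be claiming sufficiency from animals that all contain a further change in the same pathway. A fusion protein can be less abundant than the original, and the deficit may matter in just one combination of mutations. Holding it constant then conceals its contribution.

Your sterile single mutant would show that the tagged cyclin cannot rescue alone. Hatching might nevertheless require both the tag and the deletion, in which case your claim would fail in anybody else's flies. I can't say whether this cyclin is affected. My reason for asking is that yeast Ndt80 can lose about ninety percent of its abundance to a degron without auxin or TIR1, with little sign in normal cells and strong suppression in a meiotic mutant.

For now you could claim rescue only in the tagged background. To go further, cross in the native cyclin allele and score wild type, both singles and the double beside their tagged counterparts, using independent crosses. Measure both forms in equally staged ovaries with an anti-cyclin antibody. If the untagged double's eggs hatch while the untagged sterile mutant's do not, the deletion suffices. If hatching needs the tag too, report the two as joint suppressors.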